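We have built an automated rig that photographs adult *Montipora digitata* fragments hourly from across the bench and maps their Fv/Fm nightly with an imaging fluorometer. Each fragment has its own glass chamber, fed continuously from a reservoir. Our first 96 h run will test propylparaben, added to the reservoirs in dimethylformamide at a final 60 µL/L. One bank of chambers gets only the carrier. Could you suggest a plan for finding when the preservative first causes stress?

Colour and Fv/Fm can remain steady in a coral that is reacting to dimethylformamide, however often you record them. This species can extrude its mesenterial filaments, the threads it digests with, below the conventional 100 µL/L ceiling. Your instruments could miss that even at many times your dose, so flat carrier traces would not establish an unstressed baseline.

1. Fill the reservoirs without carrier. Keep excess propylparaben stirring in seawater, in glass, at chamber temperature for at least 48 h. After an hour or longer of settling, transfer the central 80% with a glass pipette, leaving particles behind.
2. Prepare treatments by diluting that stock with seawater. Sample inflows and outflows, and use mean measured concentrations if they fall outside 80–120% of nominal.
3. If you cannot avoid carrier, hold it equal at roughly 6 µL/L or less and add a seawater bank. That figure rests on a single clone and is not proven harmless.
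4. Inspect fragments by stereomicroscope for extruded filaments and deep polyp retraction. If carrier chambers show more than seawater chambers, lower the dose and regard your onset times as possibly confounded.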